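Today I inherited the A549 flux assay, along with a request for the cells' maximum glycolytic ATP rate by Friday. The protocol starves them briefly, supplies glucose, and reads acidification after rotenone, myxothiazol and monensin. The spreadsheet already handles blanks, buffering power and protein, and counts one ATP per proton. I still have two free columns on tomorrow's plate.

No cells here get the drugs without sugar. Such cells can still show around a sixth of the glucose capacity after every standard correction, though that size is poorly established. I'll give one spare column only glutamine and the other only pyruvate, matching starvation, injections and timing, and use each medium's buffering power. I'll report their apparent capacities, B, beside the glucose value, G, with B/G. Within each experiment, G − B will show how much lower the answer could be, although I can't assume that glucose wells share that background.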